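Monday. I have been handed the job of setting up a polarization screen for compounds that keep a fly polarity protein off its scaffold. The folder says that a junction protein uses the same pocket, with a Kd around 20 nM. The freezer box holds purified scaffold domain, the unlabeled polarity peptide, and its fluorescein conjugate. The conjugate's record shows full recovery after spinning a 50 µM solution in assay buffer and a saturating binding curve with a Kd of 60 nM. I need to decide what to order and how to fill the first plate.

Is there any reason to avoid labeling the peptide we want to block? There would be if the dye made it insoluble, or if it bound so weakly that most stayed free at affordable protein concentrations. Then I would label a tighter partner for that pocket and use ours unlabeled as the control.

But our conjugate stays dissolved far above working concentration and binds at 60 nM. Neither problem applies, and the junction peptide would add a synthesis for little gain. I will use what we have and order nothing.

Total protein is Kd × f/(1 − f) + f × L, where f is the fraction bound and L is total tracer. For half binding of 10 nM tracer, I need 65 nM scaffold. I will first repeat the protein titration in plates with the screening DMSO concentration and adjust that figure if necessary.

Next I will titrate unlabeled polarity peptide to about twenty times its expected inhibition constant, roughly 1.2 µM, looking for a sigmoidal fall toward free-tracer polarization. That will be my positive control. Affinities will come from a full competition fit, and hits will go on to a pull-down.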